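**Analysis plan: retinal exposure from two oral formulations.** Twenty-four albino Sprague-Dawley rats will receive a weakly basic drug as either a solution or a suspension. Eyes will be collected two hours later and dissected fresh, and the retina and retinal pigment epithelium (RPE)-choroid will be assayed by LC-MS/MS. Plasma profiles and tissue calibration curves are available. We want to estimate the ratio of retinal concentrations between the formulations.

Dissect the eyes fresh, as proposed, and promptly weigh and freeze each tissue. Fresh dissection becomes misleading when melanin concentrates a drug in the RPE-choroid so strongly that traces left on the retina dominate its signal. In that setting, 90 minutes in formalin helps to separate the layers. These rats are albino, so that melanin reservoir is absent.

Ordinary carryover matters little between tissues with comparable concentrations. Even if the RPE-choroid held three times the retinal level, a 1% admixture would add only 2%. The planned measurements will show the approximate ratio. Fixation would introduce a risk of its own, since limited evidence suggests that it can lower albino tissue readings by up to about half.

Quantify against matrix-matched standards, with the usual extraction recovery controls, and express results in ng/g. Treat the rat as the experimental unit by averaging its two retinas. Compare log concentrations using Welch's t-test, then back-transform the difference to report the geometric mean ratio with its 95% confidence interval.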